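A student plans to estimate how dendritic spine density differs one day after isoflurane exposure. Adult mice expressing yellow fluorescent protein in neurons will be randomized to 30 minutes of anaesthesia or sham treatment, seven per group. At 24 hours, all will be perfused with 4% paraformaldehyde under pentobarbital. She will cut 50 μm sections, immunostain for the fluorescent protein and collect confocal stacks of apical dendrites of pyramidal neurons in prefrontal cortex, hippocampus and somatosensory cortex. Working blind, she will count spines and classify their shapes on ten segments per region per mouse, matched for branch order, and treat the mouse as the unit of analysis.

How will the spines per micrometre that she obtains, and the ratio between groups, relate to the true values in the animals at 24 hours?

Her counts differ from the living dendrite mainly through what the microscope can resolve. Confocal resolution is poorest along the optical axis, so spines pointing above or below the shaft are often hidden, while faint or closely spaced ones are missed or merged. Fixation and mounting can shorten the dendrite and inflate density somewhat, but missed spines will probably dominate.

Those errors cancel in the ratio only if both groups lose the same fraction. Isoflurane could break that assumption by changing spine size, since thin spines are harder to detect. As a rough example, moving a tenth of all spines from a class detected 90% of the time to one detected 50% of the time would lower the count by about 5%. A large false difference would therefore need substantial remodelling, which is unlikely after one brief exposure and would probably show in her shape classifications.

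The terminal procedure might also alter spines, through pentobarbital or the interval before fixation. Both groups receive it, however, so it would distort the ratio only if yesterday's isoflurane changed the response. By 24 hours the isoflurane has essentially cleared, and a sizeable interaction during a prompt perfusion is unlikely.

A fixed snapshot could also conceal matched increases in spine formation and elimination. That would limit a claim that nothing happened to the synapses, but it does not bias density at 24 hours, which is what she is estimating.

She should expect her spines per micrometre to fall below the true values in both groups, plausibly by a few tens of percent as a rough estimate. The isoflurane-to-sham ratio within each region should be close to the true ratio for the labelled neurons, within sampling error. The plan is sound for that comparison, with the absolute values reported as densities of detectable spines.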